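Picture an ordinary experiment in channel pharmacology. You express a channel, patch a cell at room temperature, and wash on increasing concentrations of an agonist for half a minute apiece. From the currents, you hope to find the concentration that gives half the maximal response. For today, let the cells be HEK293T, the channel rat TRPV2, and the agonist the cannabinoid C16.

In this system, half a minute is far too short. Preheating greatly enlarges the small currents, but at 25 °C they are still climbing minutes later. So heat once to about 60 °C without agonist, then record at 42 °C. Confirm a plateau at each concentration, subtract the baseline, and fit a Hill curve for an apparent half-maximal concentration. Other agonists and channel variants need not behave alike, so with those, first test whether preheating helps and how quickly currents settle, and choose your temperature accordingly.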